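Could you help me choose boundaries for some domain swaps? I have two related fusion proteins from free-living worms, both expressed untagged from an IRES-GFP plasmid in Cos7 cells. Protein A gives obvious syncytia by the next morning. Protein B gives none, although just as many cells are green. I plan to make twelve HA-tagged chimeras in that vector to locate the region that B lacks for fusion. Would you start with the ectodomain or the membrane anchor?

A pattern like yours can come about in two ways. B may be unable to fuse these cells, or it may work weakly and fall below detection when followed by IRES-GFP. The reporter is translated independently, so green cells fit both explanations. If B is merely weak, your swaps could map what overcomes the vector's handicap, and you would mistake that for a missing function.

Settle this before choosing boundaries. The cassette effect rests on limited observations, with no known cause, but checking takes only two new plasmids.

1. Build A and B in the same backbone, without tags or a downstream cistron. This is the step that matters most. A's success in the current vector says little about B's tolerance of it.
2. Transfect these beside the originals, with empty vector and an established fusogen. Cos7 is suitable. Any additional line needs the same controls, and its negatives count only if the positive control works.
3. Follow transfection using a GFP plasmid in sister wells. Mix it with the test DNA only once you know weak fusion survives that.
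4. At 18 and 48 hours, stain F-actin and nuclei and count syncytia. Size at least 30 over four wells for each fusing construct, averaging two diameter measurements apiece. Apply Kruskal-Wallis and then Dunn's tests.
5. Next, try HA on each plain parent and compare it with the untagged form at those times. Rely on it for abundance and location only after that comparison. Your original plasmids remain useful for showing transcript presence.

If B reproducibly fuses when expressed alone, describe it as fusogenic with construct-dependent detection, and design the swaps to explain a difference in strength. If it never does, record no detectable fusion in these conditions and check its expression and arrival at the surface before selecting domains. Either way, score the chimeras untagged and without the cassette, since some may be weaker than either parent.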